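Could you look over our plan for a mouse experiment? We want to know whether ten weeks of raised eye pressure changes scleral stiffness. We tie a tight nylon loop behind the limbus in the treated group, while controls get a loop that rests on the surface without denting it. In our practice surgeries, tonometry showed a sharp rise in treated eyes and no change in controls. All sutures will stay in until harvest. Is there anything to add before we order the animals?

The natural move is to accept those controls because their postoperative pressure is normal. In rats, however, a flat loop that admits forceps can roughly double pressure within three to five weeks, even in fully grown eyes. That evidence is thin and does not cover mice, so run a pilot before ordering.

Tie the control loops very loosely, with visible gaps between the exposed nylon and the conjunctiva. Look again after the last throw, and replace any that lie flat. No gap size is established, so photograph each eye, follow it for at least five weeks, and copy the fits that keep pressure normal.

In the main experiment, measure every group weekly until harvest, awake and at the same hour. Decide beforehand what qualifies as a control. A workable rat rule is at least 80% of readings below 20 mmHg, but check that cutoff against your mouse baselines. Inspect individual trends, report exclusions, and order spares, since loose loops can also fail. Otherwise, you may compare stiffness between two hypertensive groups and miss a real effect.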